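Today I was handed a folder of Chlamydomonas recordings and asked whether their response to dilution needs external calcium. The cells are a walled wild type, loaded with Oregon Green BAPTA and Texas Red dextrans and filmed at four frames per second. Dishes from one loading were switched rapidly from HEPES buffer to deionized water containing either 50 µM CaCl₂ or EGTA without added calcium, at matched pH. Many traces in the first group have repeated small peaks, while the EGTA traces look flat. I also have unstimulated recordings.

Peaks like these arise when a sudden fall in osmolarity raises cytosolic Ca²⁺, brightening the green indicator against the red reference. Before interpreting the flat traces, I should ask whether those cells could have responded at all.

That would be doubtful with a wall-deficient strain, which can stay silent under hypo-osmotic shock even with calcium available. A mild dilution would raise the same doubt. But these cells have walls, both groups went into nearly pure water, and cells from the same loading respond when calcium is present. The ordinary comparison is appropriate.

I will divide green by red for each cell body to get R, smooth it with a Savitzky-Golay filter (window 5, order 2), and fit the baseline R₀ by asymmetric least squares. An event is R/R₀ above 1.03 for at least two consecutive frames. The unstimulated recordings will give me the false-positive rate.

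Then I will compare responding fractions across dishes. If scoring confirms that EGTA brings events down to background, I will report that the response requires external Ca²⁺.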